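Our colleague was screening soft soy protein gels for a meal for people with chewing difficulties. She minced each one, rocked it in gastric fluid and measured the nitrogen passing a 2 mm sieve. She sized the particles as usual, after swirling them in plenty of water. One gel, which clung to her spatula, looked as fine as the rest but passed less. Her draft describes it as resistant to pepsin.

That conclusion is premature. A tacky mince can travel as clumps too large for the sieve, and swirling in water hides them. She should first photograph a separate tube of digest, gently poured and undiluted, treating pieces that move together as single objects. She should calculate d = 2√(area/π) without watershed splitting, report the area share above 2 mm, and only afterwards disperse and photograph again. If the large objects fall into fragments below 2 mm, clumping is plausible. The idea rests on limited whey observations, so she should pilot it with a nonsticky control.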